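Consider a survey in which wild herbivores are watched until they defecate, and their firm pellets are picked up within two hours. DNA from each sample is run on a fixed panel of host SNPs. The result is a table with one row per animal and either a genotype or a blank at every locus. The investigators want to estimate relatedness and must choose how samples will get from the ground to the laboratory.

A locus is called only when enough amplifiable host copies reach the assay. That supply is roughly the copies on the pellet multiplied by the fraction recovered intact. Handling controls the second term.

Host cells coat the outside, while the bulk is food residue, microbes and inhibitors. Freezing and then shaving therefore seems logical, yet it can leave around two thirds of loci blank. We want the whole surface with little of the bulk, which suggests a wash. This explanation is plausible but unproven, although washing can approach tissue in completeness.

So put one fresh pellet into a roomy tube containing the kit's starting lysis volume, 800 µL of CD1 for PowerFecal Pro. Shake without breaking it, since soaking achieves little. Remove the pellet, promptly freeze the liquid at −20°C, and feed that liquid into the kit's first step within a month.

Because total DNA includes food and microbes, score samples by missingness = uncalled loci / panel loci, and check agreement between replicate pellets. The evidence covers only koalas and one kit, so pilot other circumstances.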